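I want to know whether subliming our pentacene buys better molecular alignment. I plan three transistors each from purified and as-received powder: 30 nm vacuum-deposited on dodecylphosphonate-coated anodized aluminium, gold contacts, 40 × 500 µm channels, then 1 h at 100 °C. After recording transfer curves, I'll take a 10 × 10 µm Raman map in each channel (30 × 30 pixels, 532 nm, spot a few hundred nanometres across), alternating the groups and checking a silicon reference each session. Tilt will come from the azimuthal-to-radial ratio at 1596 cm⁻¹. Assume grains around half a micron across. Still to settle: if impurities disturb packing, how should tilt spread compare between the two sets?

The laser spot is only slightly smaller than a grain, and the step is about 330 nm, so many pixels will average across a boundary. Each tilt value is therefore a local mean, and the histogram will be narrower than the true molecular distribution.

Could that hide or reverse the difference? It could if the disorder were confined to scales far below the spot, or if one film had much finer grains and was smoothed more heavily. With grains around half a micron in both sets, however, each spot samples only one or a few, and the smoothing is similar. A map covers roughly 400 grains, so grain-to-grain differences and disturbed patches should still register. Radial and azimuthal illumination are also symmetric about the beam axis, so random in-plane grain rotation should contribute little to the ratio. The substrate and anneal are shared, and alternating the groups keeps instrument drift from favouring either.

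If impurities disturb packing, the as-received films should show the broader tilt distribution, with patchier maps, while the sublimed films should cluster more tightly around a near-upright orientation. The size of that gap is for the measurement to establish.

I'll calculate one spread per map and compare the three devices in each set, treating the transistor as the replicate. Consistently narrower spreads after sublimation would mean that purification buys more uniform alignment.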